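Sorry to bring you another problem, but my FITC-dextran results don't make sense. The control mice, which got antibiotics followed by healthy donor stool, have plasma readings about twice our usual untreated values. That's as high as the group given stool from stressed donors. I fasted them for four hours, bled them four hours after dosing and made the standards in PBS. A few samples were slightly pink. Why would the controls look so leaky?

My best bet is that antibiotics and repeated gavage left both groups leaky, especially if you tested within two weeks. Next time, allow three to four weeks after transplantation, with untreated and antibiotic-only mice alongside.

The assay could also contribute. PBS standards ignore plasma background and quenching, which matters most if your historical curves used plasma. Haemolysis can distort readings, but a few pink samples are unlikely to double a whole group.

First, reanalyse without the pink samples. Then reread leftover plasma, diluted 1:5, against standards in equally diluted plasma from undosed mice, including stored samples from your usual untreated controls if available. If the gap disappears, it was technical. If it persists, it's probably real, so check engraftment by 16S sequencing before repeating.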